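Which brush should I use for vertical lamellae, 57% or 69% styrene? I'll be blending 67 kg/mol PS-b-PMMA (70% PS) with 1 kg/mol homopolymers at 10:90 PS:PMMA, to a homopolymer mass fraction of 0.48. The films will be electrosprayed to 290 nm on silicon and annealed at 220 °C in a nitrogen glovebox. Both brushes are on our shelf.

Best answer. People will warn you about oxidation, but the glovebox takes care of it.

The real difficulty is that published neutral windows assume that only the blocks compete for the surface. Add a large population of very short molecules and they probably take up much of that contact, penalising any structure that screens them from it.

Your blend is about 41% PS, hence lamellar, and its additive is mainly PMMA. Horizontal layers on a PS-rich brush would bar all that short PMMA from the substrate. Judging by the neat window, you would wrongly rule out 69%.

Choose 69%. At high loadings of such short homopolymer, it gives mostly vertical lamellae through about 300 nm, and horizontal cylinders, opposite to its effect on neat films. The 57% brush might work, but would need its own test with your blend. Since some compositions come out mixed, check by grazing-incidence X-ray scattering for in-plane peaks at integer multiples of the primary peak without a ring, then section one film to see whether the lamellae extend to the bottom.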